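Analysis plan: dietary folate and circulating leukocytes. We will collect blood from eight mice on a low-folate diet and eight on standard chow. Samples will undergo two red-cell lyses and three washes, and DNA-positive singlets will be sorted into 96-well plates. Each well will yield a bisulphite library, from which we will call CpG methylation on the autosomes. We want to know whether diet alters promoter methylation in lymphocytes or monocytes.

This preparation needs extra attention when the readout is RNA. Haemoglobin transcripts can remain in a large minority of wells sorted from mouse blood, and they can bias expression comparisons when they take up many of the reads. An expression study would therefore measure globin in each well before testing.

Our outcome, however, is methylation of nuclear DNA. Whether those transcripts travel inside enucleated red cells or as free RNA, they bring no chromosomes with them. The autosomal calls need no globin correction, and we will use the standard workflow.

We will filter wells on bisulphite conversion, mapping rate and the number of CpGs covered, and inspect blank wells for stray DNA. Cells will be assigned to lineages from their methylation profiles. Within each lineage, we will sum methylated and unmethylated calls by promoter and by mouse, so that animals are the replicates. We will then compare the diets with a beta-binomial model and report promoters that pass a 5% false discovery rate.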